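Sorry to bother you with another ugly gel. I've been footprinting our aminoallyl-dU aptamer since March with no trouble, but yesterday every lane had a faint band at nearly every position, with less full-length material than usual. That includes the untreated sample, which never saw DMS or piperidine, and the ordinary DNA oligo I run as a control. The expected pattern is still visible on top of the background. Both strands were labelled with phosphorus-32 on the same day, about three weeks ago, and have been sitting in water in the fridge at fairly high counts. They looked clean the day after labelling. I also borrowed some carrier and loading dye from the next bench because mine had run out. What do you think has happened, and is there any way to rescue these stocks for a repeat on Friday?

This is most likely radiolysis, since three weeks at high counts in water can nick both strands throughout. Nuclease in the borrowed carrier or dye is the runner-up.

- Run each stock in fresh dye alone, then with each borrowed reagent. A ladder everywhere implicates the stocks, while one confined to a borrowed reagent means you just replace it.
- To rescue them, purify the full-length bands on a denaturing gel, elute overnight and use promptly. Check a piperidine-only lane, as hidden base damage survives purification.
- If you have unlabelled material and fresh isotope, I'd relabel for Friday, since only about a third of the activity remains.

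Store the next batch dilute and aliquoted in TE at −20 °C, and use it within a week or so.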